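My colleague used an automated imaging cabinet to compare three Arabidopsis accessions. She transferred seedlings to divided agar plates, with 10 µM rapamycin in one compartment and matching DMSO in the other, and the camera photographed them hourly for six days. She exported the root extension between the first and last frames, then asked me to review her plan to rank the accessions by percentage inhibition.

Each exported value adds together six days of growth, whether or not the drug was acting throughout. Rapamycin on agar can stop inhibiting roots within two days, perhaps by precipitating, so these sums may hide differences between accessions. That behaviour is thinly documented, but her photographs let her check. I recommended locating the tips in frames 24 hours apart and dividing each day's mean treated extension by the same accession's DMSO extension that day. If those ratios climb towards 1, she should rank all three within one shared interval before recovery.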